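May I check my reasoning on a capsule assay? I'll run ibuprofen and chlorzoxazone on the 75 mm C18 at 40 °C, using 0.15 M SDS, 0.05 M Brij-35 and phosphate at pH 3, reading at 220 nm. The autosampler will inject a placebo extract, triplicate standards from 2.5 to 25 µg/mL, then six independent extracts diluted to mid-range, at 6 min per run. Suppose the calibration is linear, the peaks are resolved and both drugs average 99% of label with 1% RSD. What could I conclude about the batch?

The drugs start in the capsule powder, where some could remain in the shell, stay undissolved or stick to a filter. Both dissolve poorly in acidic water, so extraction matters. However, such losses lower the result, and six independent extracts agreeing at 99% for two different drugs make a substantial loss unlikely, since it would have to conceal a matching overfill.

After dilution, concentrations are low and the micellar mobile phase keeps both drugs dissolved. Neither should degrade appreciably under these mild conditions, and degradation would generally lower the result too.

In the injector and column, drug could linger and join the next run. The opening placebo cannot test this, but the top standard is only about twice the sample concentration. Carryover of roughly 0.1% would add about 0.2% to the first extract, and shifting the six-extract mean by 1% would require carryover of several percent. That is unlikely with a surfactant eluent and would tend to make the first extract stand out.

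At the detector, 220 nm is unselective, but the placebo checks for excipient signal and the peaks are resolved. Their areas are then converted within a linear calibration range, using the dilution factor and fill weight.

With a clean placebo and representative sampling, the batch therefore contains about 99% of the labelled amount of each drug, with a 95% confidence interval of roughly 98–100%, comfortably within typical assay limits. Dissolution, impurities and capsule-to-capsule uniformity remain separate tests.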